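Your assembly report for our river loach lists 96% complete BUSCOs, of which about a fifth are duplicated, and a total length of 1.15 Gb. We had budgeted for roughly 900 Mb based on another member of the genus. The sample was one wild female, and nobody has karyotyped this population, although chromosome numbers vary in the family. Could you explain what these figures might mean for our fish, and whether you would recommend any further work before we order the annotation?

Most likely the assembly is largely complete but contains both haplotypes of some regions, as is common with wild, heterozygous animals. This would inflate gene counts. Real duplication is also possible, since some loaches are polyploid. We recommend holding the annotation for these checks:

1. Run GenomeScope2 and Smudgeplot on existing accurate reads to estimate size and ploidy, as your relative's 900 Mb is only a guide.
2. Check read depth over duplicated BUSCOs. Half the single-copy depth indicates retained haplotypes, while full depth suggests real duplicates, which should stay.
3. If depth is halved and the fish appears diploid, run purge_dups, confirming that duplication falls, length approaches the k-mer estimate and completeness stays near 96%. If a second assembly guided scaffolding, run BUSCO on both inputs, since a redundant guide can add copies.

If ploidy remains unclear, arrange a karyotype or flow cytometry on fresh blood from this population alongside a known diploid relative. Otherwise, annotation can proceed without new sequencing.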